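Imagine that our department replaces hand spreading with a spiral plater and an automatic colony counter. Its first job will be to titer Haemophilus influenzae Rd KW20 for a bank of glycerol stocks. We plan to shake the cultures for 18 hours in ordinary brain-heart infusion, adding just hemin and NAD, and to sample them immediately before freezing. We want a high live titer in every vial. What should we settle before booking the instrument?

Notice those 18 hours in ordinary, near-neutral broth. Your new counter can report the titer beautifully while giving no hint that you have missed about three quarters of the attainable yield. This strain turns its medium more acidic overnight. Start it at pH 9.0 instead of 7.5, and you collect around four times as many living cells, presumably because the extra base soaks up acidic waste. That difference is already in the tube, however you spread the sample.

Here is one way to get it. Take cooled, autoclaved broth, bring it to pH 9.0 with 1 M sodium hydroxide, and pass it through a sterilizing filter. NAD breaks down in alkali, so wait until inoculation to add your 2 µg/ml NAD and 10 µg/ml hemin. Dilute log-phase cells 1:25 into 5 ml, and shake at 250 rpm and 37 °C.

Take the titer from the colonies, since a spectrophotometer sees the dead along with the living. So book the plater, and start the cultures for our bank at pH 9.0.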